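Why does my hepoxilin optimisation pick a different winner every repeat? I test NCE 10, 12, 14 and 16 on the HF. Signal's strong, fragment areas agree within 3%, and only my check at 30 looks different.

Those four settings are effectively tied, so noise picks the winner. On the HF, lipid mediator spectra often barely change below about NCE 18, possibly because the applied energy has a floor, though the cause is uncertain.

1. Compare the applied HCD energy in the scan headers, if reported, and the surviving precursor fraction. If neither changes, you've effectively tested one condition four times.
2. Run NCE 10, 18, 20, 22, 24, 27, 32 and 40 in triplicate, in shuffled order, scoring the diagnostic fragments rather than water losses. The edge can vary, so note where the spectrum first departs from NCE 10. A fragile compound may peak just above it.
3. Accept a winner only if it beats the replicate scatter.

If the low range still comes out best, any setting in it will do. Choose 14 and move on, since your signal is already strong and reproducible.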